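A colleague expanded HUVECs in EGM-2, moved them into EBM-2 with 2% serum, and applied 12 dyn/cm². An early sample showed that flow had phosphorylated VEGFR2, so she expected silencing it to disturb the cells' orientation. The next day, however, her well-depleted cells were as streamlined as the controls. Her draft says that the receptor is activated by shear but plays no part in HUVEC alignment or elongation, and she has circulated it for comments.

The detail that stands out is EBM-2 in the flow loop. There, VEGFR2 can be phosphorylated yet unnecessary for reshaping, whereas in M199, even unsupplemented, losing it impairs alignment and elongation. Her claim therefore reaches too far.

She should cross control, VEGFR2 and Tie-2 siRNAs with both media, using shared donors, 2% serum, a four-hour preincubation and 24 hours at 15 dyn/cm². Tie-2 loss should disrupt reshaping in both. The medium effect has not been widely replicated, so her own test of whether medium alters the VEGFR2 effect should decide the wording.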